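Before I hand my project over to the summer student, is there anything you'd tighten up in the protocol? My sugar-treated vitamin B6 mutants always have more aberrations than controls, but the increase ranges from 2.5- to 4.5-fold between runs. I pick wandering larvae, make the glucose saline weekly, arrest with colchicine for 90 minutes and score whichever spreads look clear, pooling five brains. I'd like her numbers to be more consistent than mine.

I'd tighten the scoring first, because choosing clear-looking spreads is subjective and can exclude damaged cells. Have her code the slides, scan in a fixed pattern and score every metaphase meeting written criteria, with gaps recorded separately from breaks. Aim for 50 to 100 per brain, and record the five brains individually so that an outlier shows up.

Your effect is reproducible, though, and much of that range could be counting noise in the controls. A control rate drifting from 1.0% to 1.8% would produce it with no change in the mutants. Check your old raw counts: if mainly the controls move, score more control cells and report absolute frequencies alongside fold changes. If the mutants move, look at the larvae and treatment.

Wandering larvae vary in age, and mutants may develop slowly. Use four to six hour egg collections at 25°C, with fixed density and one food recipe, since dietary B6 matters, and pick at the start of wandering.

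Make the glucose saline on the day, or thaw filter-sterilised aliquots, as it readily grows microbes. Keep the 90 minutes of colchicine, fix the glucose exposure time and temperature, and always process controls alongside. Glucose can make pyridoxal kinase mutants partly resistant to colchicine, so if she sees anaphases, check for surviving spindles with a tubulin stain. If they persist, try 1.7 mM tyrosine throughout the incubation in all groups. It improves arrest without apparently changing breakage, so your old counts remain usable.

Before you leave, both score the same coded slides and photograph the borderline cases. Those pictures will make her best reference guide.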